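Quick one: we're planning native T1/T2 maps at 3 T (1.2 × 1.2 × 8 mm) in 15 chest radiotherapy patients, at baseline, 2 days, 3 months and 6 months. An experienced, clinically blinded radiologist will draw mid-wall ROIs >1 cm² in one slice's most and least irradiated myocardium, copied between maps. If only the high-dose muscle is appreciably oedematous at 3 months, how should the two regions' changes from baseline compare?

Native T1 and T2 both lengthen as tissue water increases, and each ROI averages that effect over roughly 70 or more pixels. Hand placement adds some scatter, but mid-wall sampling limits blood and fat contamination, copying keeps T1 and T2 sampling matched, and one experienced, blinded reader treats both regions alike. Small placement differences between visits are unlikely to mimic or hide appreciable oedema.

At 3 months, the high-dose region should therefore show the larger rise from baseline in both measures, roughly tens of milliseconds for T1 and a few milliseconds for T2, while the low-dose region stays near baseline. Compare the two regions' changes as paired differences within patients.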